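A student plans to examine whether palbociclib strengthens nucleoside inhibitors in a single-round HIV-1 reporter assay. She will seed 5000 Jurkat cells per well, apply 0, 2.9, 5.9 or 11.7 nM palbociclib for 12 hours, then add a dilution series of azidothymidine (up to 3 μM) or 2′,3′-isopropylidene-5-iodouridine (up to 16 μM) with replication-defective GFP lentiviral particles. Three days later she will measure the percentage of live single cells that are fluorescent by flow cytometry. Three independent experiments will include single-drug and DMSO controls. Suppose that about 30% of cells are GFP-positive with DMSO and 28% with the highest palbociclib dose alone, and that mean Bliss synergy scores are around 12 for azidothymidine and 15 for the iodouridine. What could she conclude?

Let's start with what independence predicts. Palbociclib alone leaves 28/30, or 93%, of control transduction. If a nucleoside alone takes us from 30% to 15% positive, Bliss predicts 14% for the pair. An excess of 12 to 15 points of inhibition takes that to roughly 10%, a moderate but measurable difference.

Could G1 arrest be producing it? We have at most 11.7 nM palbociclib, around its potency against purified CDK4/6, whereas strong arrest in sensitive cells generally takes roughly a hundred nanomolar or more. Twelve hours is also only about half a Jurkat cycle. More directly, palbociclib alone costs just 7% of transduction, and Bliss already accounts for that. To explain our example as independent action, it would need to cost about 30–35%. A subtle change in nucleotide pools could make the analogues compete better, but that would be real potentiation.

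Next we check saturation, since a cell transduced twice counts only once. Thirty percent positive corresponds to about 0.36 events per cell, and 28% to 0.33. Redoing our prediction on that scale gives 13.9% rather than 14%, worth well under one Bliss point.

Finally, could the cultures be failing? Five thousand cells doubling roughly daily become about 60,000, which ordinary culture volumes support. We also score the fraction among live cells, so cell loss alone would not lower it. The combinations would need to impair survivors or preferentially kill transduced cells. That is a less likely explanation with so little palbociclib, and she can look for extra toxicity in the live-cell data she is already collecting.

She can reasonably conclude that palbociclib, at doses with little effect alone, moderately strengthens both inhibitors beyond Bliss independence in this Jurkat reporter assay. The scores don't establish the mechanism or a benefit against spreading infection, and 15 versus 12 is too small a gap to rank the two partners.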